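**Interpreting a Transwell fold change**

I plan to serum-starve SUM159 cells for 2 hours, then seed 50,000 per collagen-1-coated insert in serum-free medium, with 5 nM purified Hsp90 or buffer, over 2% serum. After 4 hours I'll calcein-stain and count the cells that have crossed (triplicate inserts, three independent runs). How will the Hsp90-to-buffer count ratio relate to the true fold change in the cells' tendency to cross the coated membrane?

The count ratio should be a good estimate of the true fold change in crossing over those 4 hours. If Hsp90 doubles the fraction of cells that cross, you should count about twice as many cells, within the scatter of your three runs.

Each count is the number of live cells available multiplied by the fraction that cross. Both groups start with 50,000 cells and share the same coating, serum gradient and staining, so those factors cancel in the ratio.

Hsp90 could inflate the ratio if it also changed the number of live cells, through division or survival, but there is too little time for that to matter. SUM159 cells take roughly a day to double in full medium, so 4 hours allows only about 12% growth. Even if Hsp90 sustained that full rate while the controls stopped dividing completely, the ratio would rise by only about 1.1-fold, and the real difference between freshly seeded, starved cells will be much smaller. Survival offers similarly little room, because these cells readily tolerate about 6 hours with little or no serum. There will be very few dying control cells for Hsp90 to rescue, and 5 nM protein is unlikely to be toxic.

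Average the triplicate inserts, calculate one Hsp90-to-buffer ratio per run, and report the geometric mean of the three ratios, with its spread, as the fold change in crossing.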